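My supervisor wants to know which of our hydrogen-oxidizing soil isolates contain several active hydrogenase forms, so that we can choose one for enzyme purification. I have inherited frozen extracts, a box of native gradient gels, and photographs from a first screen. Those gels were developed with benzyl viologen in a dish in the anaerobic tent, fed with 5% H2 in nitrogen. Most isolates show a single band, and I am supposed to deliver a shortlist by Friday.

Counting bands developed in the tent is customary, but its dilute hydrogen can conceal even a dominant form, so I might reject our best isolate. I will rerun the extracts, seal each gel in anoxic buffer with 1 mM benzyl viologen, and flush with 100% H2 at our vented station. The gels will stay under that gas until new bands stop appearing, and those counts will set my shortlist. Since the evidence rests on a single enzyme, I will also stain duplicates in the tent, with identical load, dye and time.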